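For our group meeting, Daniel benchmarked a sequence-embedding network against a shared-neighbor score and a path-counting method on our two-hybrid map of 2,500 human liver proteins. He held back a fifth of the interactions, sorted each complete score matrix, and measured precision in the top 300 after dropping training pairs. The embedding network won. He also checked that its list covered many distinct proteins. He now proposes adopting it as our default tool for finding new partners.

Mask the diagonal of all three matrices and select a fresh top 300. Remove self-interactions from the held-back positives too, continue to exclude training pairs, and recalculate precision and precision-recall area. That is the comparison Daniel's proposal depends on.

A protein is much likelier to bind itself than to bind an arbitrary other protein. A model that rewards similar embeddings may exploit this, while a method that skips self-pairs cannot. His coverage check would not reveal it, since 300 homodimer predictions cover 300 distinct proteins.

He should report how many entries and hits in each original list were self-pairs. He can size the advantage by dividing S/2,500 by E/3,123,750, where S counts our self-interactions and E counts the others. He should also score the diagonal alone against random and degree-ranked self-pairs, and check the masked lists against a degree-product baseline.

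We cannot infer from the architecture whether the network favors self-pairs, or how much it will lose. We should adopt it for partner searches if it still leads after masking.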